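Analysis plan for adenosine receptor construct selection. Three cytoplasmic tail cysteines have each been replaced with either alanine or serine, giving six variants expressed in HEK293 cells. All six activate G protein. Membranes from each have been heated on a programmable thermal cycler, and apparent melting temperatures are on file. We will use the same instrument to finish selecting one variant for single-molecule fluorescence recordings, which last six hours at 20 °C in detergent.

All six variants will advance to purification. Membrane results will exclude none, because removing a palmitoylation site can leave membrane stability intact while severely weakening the solubilized receptor. Conversely, a substitution that costs several degrees in membranes can matter little in detergent.

1. Samples. We will purify the variants and wild type at small scale into the recording detergent, with identical ligand and cholesteryl hemisuccinate concentrations. We will allow about 20 ng of receptor per G protein activation reaction.

2. Ranking. The cycler will ramp at 1 °C per minute, with aliquots transferred to ice at fixed times. Retained activity will be A(t)/A(0), where A is activity minus background. We will also run a constant-temperature series, starting at 40–42 °C and adjusting until wild type declines measurably. These results will overrule the membrane ranking.

3. Site assignment. Wild type and mutants will be digested with trypsin, chymotrypsin or both. Reduction and alkylation will be omitted because reducing agents can release palmitate. Tandem mass spectra will be searched for cysteine carrying an extra 238.23 Da. A missing signal will count as inconclusive, since acylation is labile and often partial. Neither position nor a melting shift will count as evidence of the site.

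4. Selection. We will take the most stable purified variant that retains the acylated cysteine. If purified comparisons prove impossible, retaining a mapped site will outweigh a higher membrane melting temperature.

5. Glycans. N-terminal glycosylation sites will remain intact. We will measure their contribution by comparing PNGase F treatment with mock treatment in both wild type and an acylation mutant.

6. Confirmation. The selected variant will be assayed before and after six hours at 20 °C. Bacterially expressed receptor, if available, will provide an unmodified reference.

Support for reversal is limited to one receptor in one detergent system, so we will report both rankings. Mutation also changes the side chain, so we will not attribute any loss solely to palmitate.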